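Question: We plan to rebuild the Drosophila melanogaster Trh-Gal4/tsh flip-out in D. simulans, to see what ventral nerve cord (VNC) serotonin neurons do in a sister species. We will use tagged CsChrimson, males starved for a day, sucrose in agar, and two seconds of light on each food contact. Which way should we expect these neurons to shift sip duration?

Best answer: You are letting a genetic rule define your cells in an animal where nobody has listed what it selects. Unrelated populations often share identity genes, so a rule that seems exclusive can collect extra cells, whose properties are then ascribed to the intended ones. Heart researchers meet this with the nerve marker PGP9.5. In mouse heart, muscle makes most of it, so a stronger band on a blot needn't mean more nerves.

Your rule isn't exclusive even in melanogaster. Besides the cord, it can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons in the brain, and the SEL cells look sugar-responsive, judging only by position. On limited evidence, activating that mixture lengthens sips in starved males and does little in fed ones. Longer sips are therefore a reasonable guess for your flies, but the cord's own effect is unknown. Your constructs may also leave different brain cells, or none, which could masquerade as a species difference in cord function.

Before running behaviour, image the tagged effector with serotonin co-staining in several flies of each species. Survey the whole brain and count SEL and PLP cells specifically. Wherever they are labelled, attribute longer sips to the combined VNC, SEL and PLP population. Narrow that to the cord only if the effect remains after you have demonstrably eliminated brain expression.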